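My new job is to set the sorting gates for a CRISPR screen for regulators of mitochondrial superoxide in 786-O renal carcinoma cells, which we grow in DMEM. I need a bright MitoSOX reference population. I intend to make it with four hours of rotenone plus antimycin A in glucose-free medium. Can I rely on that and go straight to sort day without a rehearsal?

Is glucose-free medium the right starting point? Yes. In some renal carcinoma lines it turns a barely visible response to 4–6 hours of these inhibitors into a large one, while doing little by itself. Does the extra signal depend on mitochondrial superoxide? Yes again. SOD2 overexpression almost eliminates it in one line at minimum.

Can I skip the rehearsal? No. What one lab sees here, another may not, and I haven't tried our Cas9 stock. A day with spare cells costs much less than a wasted library.

I'll make up DMEM with and without glucose, keeping everything else identical, and rinse the cells before switching them. Each medium gets a vehicle dish and a dish with 0.5 µM rotenone plus 100 µM antimycin A. The antimycin looks excessive, but if I lower it I leave the conditions where the pattern is established.

After four hours I'll stain with 5 µM MitoSOX for 30 minutes, wash with PBS and run all four samples on the sorter itself. Cells with plenty of SLC7A11 die without glucose on this timescale, and I don't want dead cells positioning my gate. Propidium iodide would spill into the MitoSOX signal, so I'll exclude them with a near-infrared stain.

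Then I'll take the live-cell medians and compare inhibitors with vehicle, one medium at a time. If the glucose pair overlaps, I mustn't conclude that the dye is bad or start changing detector settings before I've seen the other pair.

If the inhibitors shift the cells clearly with glucose, I'll make the reference in our everyday DMEM. If they do so only without it, I'll keep my glucose-free reference and bring its matching vehicle on sort day. I'm reserving the sorter for the four dishes a week ahead of the screen.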